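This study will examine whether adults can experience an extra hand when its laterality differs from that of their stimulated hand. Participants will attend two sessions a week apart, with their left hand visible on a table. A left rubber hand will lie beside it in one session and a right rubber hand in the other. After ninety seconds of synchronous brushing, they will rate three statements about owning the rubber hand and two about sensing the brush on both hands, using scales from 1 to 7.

The primary outcome will be the mean of the three ownership ratings, each worded without mentioning side. We will compare matching and mismatching sessions with a paired t-test and report the mean difference with its 95% confidence interval.

No five-item total will be tested. Duplicated touch may remain about equally strong with the mismatching hand while ownership declines, so a total could mask the effect of interest.

Touch will be analysed secondarily, because a small laterality effect on it remains possible. High touch ratings in the mismatching session will count as evidence of neither ownership nor control failure.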